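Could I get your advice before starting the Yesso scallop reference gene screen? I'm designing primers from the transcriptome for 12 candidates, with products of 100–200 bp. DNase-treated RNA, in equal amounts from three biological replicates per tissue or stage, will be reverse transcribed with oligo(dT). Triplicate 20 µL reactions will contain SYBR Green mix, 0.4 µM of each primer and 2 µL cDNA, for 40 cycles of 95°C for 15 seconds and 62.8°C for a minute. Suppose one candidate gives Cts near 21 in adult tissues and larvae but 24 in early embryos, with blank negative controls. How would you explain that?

Most likely the early embryos really do have less of that transcript available to oligo(dT) priming. Three cycles is roughly eightfold at good efficiency, so if the biological replicates agree, this candidate is a poor reference for comparisons that include those stages.

That makes biological sense. Early embryos rely on RNA deposited in the egg, and its composition differs from that of larval or adult cells. A gene that is modestly represented in the maternal pool and rises once zygotic transcription is under way would give just this pattern. Many stored maternal messages also have short poly(A) tails, which oligo(dT) captures less well, so the difference may partly reflect tail length. With your protocol, it is unstable either way.

I do wonder for a moment about SYBR Green, since it reports any double-stranded product. Could dimers explain the gap? They add fluorescence and make a Ct earlier, so they wouldn't delay the embryos to 24. They also show up most readily when there is no template, and your negatives are blank after 40 cycles. An off-target product would need to supply roughly seven-eighths of the signal in larvae and in every adult tissue, at about the same level, while sparing the embryos. That is a stretch with transcriptome-designed primers annealing at 62.8°C, and the usual end-of-run melt curve would ordinarily expose it. I wouldn't attribute the shift to the dye.

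The other eleven candidates will put the result in context. If most hold steady in embryos, the drop belongs to this gene. If they all move by about three cycles, the embryos are yielding less cDNA per microgram of RNA overall. Rank stability separately for the tissue panel and the developmental series, and use the best two or three genes for each. This one may still serve well for adult tissues and larvae.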